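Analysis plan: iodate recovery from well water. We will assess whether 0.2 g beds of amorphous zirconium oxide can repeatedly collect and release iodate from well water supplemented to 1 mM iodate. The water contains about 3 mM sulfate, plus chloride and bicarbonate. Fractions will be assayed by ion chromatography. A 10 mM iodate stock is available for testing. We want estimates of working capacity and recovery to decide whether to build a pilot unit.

All design estimates will come from the supplemented well water at its working pH. Loading the pure stock would exaggerate capacity and leave some 10–20% of the iodate unrecovered, a loss usually absent with 1 mM iodate and sulfate.

Fresh duplicate beds will be loaded until effluent iodate plateaus at the feed value, rinsed with 15 mL of deionized water, and stripped with 0.1 M NaOH until release is negligible. We define bound iodate as input less effluent and rinse, and recovery as stripped over bound.

Each bed will undergo four cycles. Regeneration will consist of a wash, 0.1 M HCl until effluent pH equals inlet pH, and a brief water rinse. The opening cycle will be analyzed alone because it can be lower even with sulfate.

Does this guarantee full recovery? No. Complete stripping is usual for simple iodate and sulfate mixtures, but is not established for real waters. The procedure measures what our water allows, and any deficit will be checked by iodine analysis of the solid. The pilot will proceed if the later cycles meet our capacity and recovery requirements.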